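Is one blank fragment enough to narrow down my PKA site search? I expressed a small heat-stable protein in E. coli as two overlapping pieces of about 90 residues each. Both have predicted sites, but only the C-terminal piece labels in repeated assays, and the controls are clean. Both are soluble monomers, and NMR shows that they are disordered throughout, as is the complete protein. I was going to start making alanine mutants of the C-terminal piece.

Your plan is sound. A negative is suspect when a fragment includes part or all of a folded domain, because misfolding in bacteria can mask a site that a shorter piece would reveal. Your blank piece is already short and soluble, and the NMR shows that it has no fold to go wrong. Further trimming is unlikely to help, so put it aside for now. Mutate the C-terminal candidates individually and in combination, compare signal per mole after subtracting background, and check the resulting assignments in the native protein.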